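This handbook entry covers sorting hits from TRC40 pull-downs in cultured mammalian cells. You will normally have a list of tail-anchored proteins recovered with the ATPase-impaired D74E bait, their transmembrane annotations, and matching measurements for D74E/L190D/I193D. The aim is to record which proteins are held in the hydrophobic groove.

The control bait adds two negative charges to the groove, so it may select different cargo. Golgins with a central transmembrane histidine can remain bound, and discarding all persistent hits risks losing such clients.

1. Flag central histidines first, because they predict retention. Backup pathways do not, as Sec61β has alternatives yet needs the groove for trapping.
2. Include D74E/L190K/I193K alongside both baits, wild type and empty vector, because reversing the charge can expose groove binding that aspartates spare.
3. Use ultracentrifuged cytosol without detergent or crosslinker, so that you sample soluble complexes without stripping or fixing them.
4. Compare client-to-bait ratios with D74E in both directions, since binding can increase. Verify by blot, because mass spectrometry may understate losses.
5. Record aspartate-sensitive hits as ordinary groove binders, those lost only with lysines as probably charge-sensitive groove binders, and those surviving both as possibly bound another way. One mutant cannot separate the last two classes.
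6. Mutate the histidine before citing charge as the cause, because that explanation rests on only a few related golgins.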